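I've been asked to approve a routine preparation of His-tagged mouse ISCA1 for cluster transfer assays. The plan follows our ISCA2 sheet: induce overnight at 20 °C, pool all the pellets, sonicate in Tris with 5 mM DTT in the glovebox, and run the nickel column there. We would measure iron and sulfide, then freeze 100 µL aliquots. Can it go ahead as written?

The whole batch is staked on a safeguard inherited from a related protein. Safeguards tend to get copied without testing because they seem to have no cost, but family resemblance doesn't guarantee the same solubility.

Our inherited safeguard is oxygen exclusion. It suits ISCA2, whereas His-tagged ISCA1 can precipitate during anaerobic purification and yet come through in air with most of its [2Fe–2S] cluster, still able to transfer it. I couldn't have deduced that, and the cause is unknown. We might lose everything and blame expression. Other groups' results are mixed, so I need to see what our construct does.

I won't approve the glovebox merely because it sounds safer. We'll hold back most of the cells and halve one pellet, purifying one part cold on the bench and the other anaerobically, with the same buffers.

I'll read the UV-visible spectra first, looking for bands at 320 and 420 nm. Iron and sulfide totals could miss a cluster that air has altered or moved. Different spectra mean defaulting to the box. Matching spectra mean taking the route with more soluble, loaded protein. If only the bench half survives, I'll confirm its cluster type independently by Mössbauer spectroscopy, including induced and uninduced whole cells. The transfer assays stay anaerobic whichever route wins.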